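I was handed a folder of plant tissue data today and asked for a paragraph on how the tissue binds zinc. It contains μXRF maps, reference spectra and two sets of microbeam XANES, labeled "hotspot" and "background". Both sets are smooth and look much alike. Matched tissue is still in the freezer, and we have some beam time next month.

Why are the background spectra so smooth? A microbeam needs a fair amount of zinc to give that quality, so these could be moderately enriched spots. Their likeness to the hotspots would then tell me nothing about the faint tissue, which might hold most of the zinc on a different ligand.

The comparison I need is hotspot against bulk. I will run the spare tissue under a broad beam, keeping it frozen so that zinc cannot mix with vacuolar acids. Then I will fit everything with one calibration and one set of standards, and see whether any blend of the point spectra rebuilds the bulk spectrum.

Meanwhile, I can find each point on the intensity histogram, allow for thickness, and relabel it as high, moderate or low. My draft will describe those locations only and call whole-tissue speciation undetermined.

The evidence for such mismatches is thin, and preparation may contribute to them. If I see one, I will sum many weak spectra from faint, intact areas to check it.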